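It is easy to conclude that proteins which stay together after treatment with an RNA-digesting enzyme were never joined by RNA. Some such complexes do separate when digested in high salt, which probably exposes RNA hidden by tight packing. Any reagent can appear to have nothing to act on when its way is barred.

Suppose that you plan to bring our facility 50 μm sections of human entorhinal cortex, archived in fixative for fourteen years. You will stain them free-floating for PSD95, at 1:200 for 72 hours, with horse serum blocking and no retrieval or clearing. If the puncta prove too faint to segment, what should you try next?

Consider first that your target is also embedded in compact material. The antibody faces cross-linked tissue as the enzyme faces a packed particle, so dim staining need not mean that PSD95 is gone. You risk missing synapses and abandoning a serviceable reagent. The remedies differ, however, since your tissue often needs no loosening. The antibody probably runs low or moves slowly, and resupplying it often suffices.

We recommend taking adjacent sections and exposing them to ultraviolet light for 18–24 hours in buffered saline to lower autofluorescence. A culture hood will serve. Keep your dilution, but follow the first 72 hours at 4 °C with another 72 in fresh primary, adding a third round if necessary. For 100 μm sections, start with three, and apply secondary twice. Change antibodies if the third round still disappoints.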